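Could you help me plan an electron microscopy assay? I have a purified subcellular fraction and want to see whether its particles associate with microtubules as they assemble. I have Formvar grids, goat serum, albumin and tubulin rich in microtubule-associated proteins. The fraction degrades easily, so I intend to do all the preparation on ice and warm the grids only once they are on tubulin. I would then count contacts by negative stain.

Make one important change: block a second time, at 37°C, before the grids meet tubulin. Film blocked only in the cold can hold many microtubules once warm, and these cross particles by accident. Warming may uncover sticky sites, which prewarming in buffer alone would leave open.

1. Let the fraction adsorb on ice for 10–15 minutes.
2. Keep the grids on ice for 10 minutes on 10% normal goat serum in 20 mM Tris-buffered saline, pH 7.5, with 1:100 protease inhibitor cocktail.
3. Follow with 3 minutes on ice-cold 5% bovine serum albumin in that saline.
4. Rinse with cold 80 mM PIPES, pH 6.9, 2 mM MgCl₂, 0.5 mM EGTA.
5. Repeat the serum block for 15 minutes at 37°C, keeping the inhibitors to protect your fraction. Rinse briefly.
6. Float the grids on cold 2 mg/mL tubulin with 1 mM GTP and 5% glycerol, and move them to a humid chamber at 37°C.
7. At about 5 minutes, fix in 1% glutaraldehyde for 5 minutes at room temperature, then rinse and negatively stain.

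Step 5 rests on mostly qualitative evidence from one system, so test it before scoring. Count microtubules in random fields on grids without sample, given no block, cold blocks only, or the full sequence. The unblocked grids confirm assembly. The fully blocked ones should be almost empty, and otherwise you should lengthen step 5 and retest.

Measure the remaining chance contact using latex beads of similar size, blocked the same way. Examine tubulin alone for mesh-like particles that could pass for yours, and set a size cutoff from them, starting around 200 nm. Check your fraction with GTP alone for damage, too.

If your particles contact microtubules more often than the beads do, association is supported, although you cannot tell capture from nucleation.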